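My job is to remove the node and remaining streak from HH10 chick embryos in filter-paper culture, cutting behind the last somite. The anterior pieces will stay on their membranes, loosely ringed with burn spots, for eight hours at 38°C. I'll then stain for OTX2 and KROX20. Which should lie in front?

An excision, room to spread and a positional readout make me think of tissue shifting before it is stained. Cut sheets can fold into new arrangements and take their markers along. In younger chick explants, an open slot splits the neural plate, and the loosely confined halves collide and push backwards, often leaving OTX2 behind KROX20.

But that requires two separate halves with a gap between them. At HH10 the brain is already a tube, and my cut lies well behind it. Forebrain, midbrain and hindbrain stay joined across the midline, with no slot among them to enter.

I'll culture the pieces as planned, with the loose ring, and fix at eight hours. I expect OTX2 in front and the KROX20 stripes behind.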